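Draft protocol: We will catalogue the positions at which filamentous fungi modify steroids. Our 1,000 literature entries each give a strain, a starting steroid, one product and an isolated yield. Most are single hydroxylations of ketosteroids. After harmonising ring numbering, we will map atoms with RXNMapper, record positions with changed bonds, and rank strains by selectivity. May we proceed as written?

Comments: The product is usually one heavy atom richer than the recorded starting material. Wherever an inventory is short on one side, a tracing program may make one item answer for another, and the substitution reads as a real event.

The extra item here is the hydroxyl oxygen, and the steroid's ketone offers a ready substitute. Confusing them would add the ketone position to the catalogue, so a strain that attacks one carbon would appear unselective.

In drug metabolism records without co-reactants, RXNMapper is exact nearly 20 percentage points less often than maximum common substructure (MCS) alignment, and partly correct about three times as often, probably for this reason. LocalMapper, also a learned model, shows no such deficit in exact matches. As the evidence is limited to one database, the same behaviour on fungal products is only suspected. Settle it first.

1. Assign the modified position by hand in about 140 random entries.
2. Run MCS, LocalMapper and RXNMapper on these.
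3. Tabulate exact, partial and neighbour-only matches separately.
4. Examine partial matches. If the suspicion is right, ketone oxygens should turn up in new hydroxyls.
5. Unless another method proves more exact, use MCS and record the carbon that gains a neighbour.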